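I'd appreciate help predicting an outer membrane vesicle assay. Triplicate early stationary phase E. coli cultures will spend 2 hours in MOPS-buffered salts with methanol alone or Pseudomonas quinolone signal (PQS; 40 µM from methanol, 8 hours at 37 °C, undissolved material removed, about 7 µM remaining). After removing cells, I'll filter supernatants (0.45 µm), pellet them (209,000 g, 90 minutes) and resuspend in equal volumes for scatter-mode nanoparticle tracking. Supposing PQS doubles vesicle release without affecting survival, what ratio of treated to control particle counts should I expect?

It helps to follow a PQS molecule through your protocol. It enters the buffer at 40 µM, well above its solubility, and has eight hours at 37 °C to precipitate or complex with any iron present. You then remove the solids, so the molecule that meets your cells belongs to a roughly saturated solution. Within minutes it is likely to partition into an outer membrane, lowering the free concentration. For the rest of the two hours, conditions favour dissolution over new aggregates, and much of the PQS then leaves with the cell pellet.

Could some still reach the tracker as particles? Scatter mode cannot tell them from vesicles, and 7 µM is about 1.8 µg/mL, enough for roughly a billion 100 nm particles per mL if a third of it aggregated. That could matter, but it requires a substantial colloidal fraction to survive both clarification and incubation with a large membrane sink, or to form afterwards. A cold ultracentrifuge run offers the best opportunity, yet by then the supernatant should be depleted, with some of the remainder held in vesicles. PQS inside a vesicle adds no extra count. I would therefore expect a minor contribution. Cell-free PQS medium taken through the same steps is a useful check, though it may overstate precipitation because it lacks that sink.

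The cells, meanwhile, experience the same transfer and nutrient drop in both arms. They should grow little, and you have stipulated equal survival, so equal resuspension volumes give a fair comparison. Any shared background from buffer or carried-over vesicles would pull the ratio down, but modestly: background equal to a tenth of the control vesicle count gives about 1.9.

You should expect a treated to control ratio of about 2, perhaps slightly lower before background subtraction, with both samples diluted into the tracker's linear range.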